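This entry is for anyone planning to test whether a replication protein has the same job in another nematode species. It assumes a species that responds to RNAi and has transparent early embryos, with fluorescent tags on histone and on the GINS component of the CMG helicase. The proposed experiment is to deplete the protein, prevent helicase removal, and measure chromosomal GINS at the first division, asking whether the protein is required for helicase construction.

1. Film each embryo from meiosis II anaphase through first mitosis. This matters most. In C. elegans, loss of the activator SLD-2 permits GINS recruitment but can leave little at mitosis, even under npl-4 RNAi. Expect that risk in your species and check for it. Start with frames every 10 seconds.

2. Verify depletion, since leftover protein confuses interpretation. For weak knockdown, consider tagging the gene with GFP, using GFP RNAi with mCherry reporters, and checking that the green signal disappears.

3. Run the unloading block alone, with SLD-2 depletion and with depletion of the assembly factor DNSN-1. Early imaging is worth trying here, but identical early GINS patterns in the two verified depletions would be reason to give it up.

4. Discard the mitotic score if GINS arrives and then leaves, because that score no longer reports recruitment.

5. Time decondensation of the female pronucleus and score GINS during any delay. Sustained GINS suggests faulty activation, whereas none suggests faulty assembly if licensing is intact. The delay probably reflects a lack of DNA unwinding, though a delay with normal early synthesis would make us look for another cause.

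6. Check CDC-45 binding and early DNA synthesis. Missing CDC-45 would overturn an activation call, and low EdU by itself cannot separate the defects. In C. elegans, one route for admitting EdU is perm-1 RNAi bacteria diluted 1 in 5 with the other feeding bacteria, followed by a 10-minute pulse. Test permeability in your species and establish the dose, as the nominal 20 mM is 1,000 times a cell-culture dose.

7. Repeat in an mcm-10 deletion, if available, to look for overlapping activators. C. elegans lacking both SLD-2 and MCM-10 decondenses later still and makes even less DNA, while accumulating GINS and CDC-45.

Record an activation role when the controls separate and delayed chromosomes carry both proteins with reduced synthesis.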